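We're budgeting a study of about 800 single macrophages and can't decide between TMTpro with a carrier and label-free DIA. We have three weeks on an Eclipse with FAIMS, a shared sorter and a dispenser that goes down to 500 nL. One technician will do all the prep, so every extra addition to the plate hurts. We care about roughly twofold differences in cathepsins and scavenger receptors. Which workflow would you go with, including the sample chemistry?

I would use label-free DIA with a one-step digest. It suits one technician and avoids the ratio compression that could blunt your twofold differences. At 50 injections a day, 800 cells plus about 80 controls take roughly 18 days. That is tight, so confirm that your LC can manage about 29 minutes from injection to injection.

Dispense 1 µL per well into low-binding 384-well plates, containing 0.05% DDM, 100 mM TEAB at pH 8.5 and about 3 ng of trypsin/Lys-C. Cathepsins and many scavenger receptors are disulfide-rich, so I would include about 1 mM fresh DTT in that same mix to recover their cysteine peptides, which costs no extra addition. Sort into it, seal well, spin and incubate for two hours at 50 °C under a heated lid. Promptly add 3 to 4 µL of 0.5% TFA, keep cold and inject from the plate, preferably through a trap. The acid suppresses reoxidation, so you can skip alkylation. Search with unmodified cysteine, since fixed carbamidomethylation would hide these peptides.

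Start with one FAIMS voltage near -45 V, 120,000 MS1 resolution and wide DIA windows across roughly m/z 400 to 800. Ten windows at 60,000 resolution and 118 ms injection time are reasonable, provided you get at least six points across each peak. Process a few 20-cell wells alongside the single cells to support identification, and use blanks to check false transfers.

DTT alone may not help in every setup, so before committing, pilot about 40 cells, half with and half without it, and judge them on your target peptides with match-between-runs off. Check that cysteine peptides survive your planned storage and queue time too. If recovery is poor, try 1 mM neutralized TCEP and 5 mM chloroacetamide in the mix instead, searched with fixed carbamidomethylation. Abundant cathepsins should be accessible, but some receptors may need targeted acquisition or small pools. Sort everything in a few sessions, mix conditions on each plate, include at least four donors or animals per group if possible, and store plates at -80 °C.

TMTpro becomes the better choice if you need all 800 cells and can't reach about 45 injections a day. With a 50 to 100-cell carrier and real-time search SPS-MS3, you would need around 60 runs, but labeling, quenching and pooling add considerable work. I would accept 600 label-free cells first.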